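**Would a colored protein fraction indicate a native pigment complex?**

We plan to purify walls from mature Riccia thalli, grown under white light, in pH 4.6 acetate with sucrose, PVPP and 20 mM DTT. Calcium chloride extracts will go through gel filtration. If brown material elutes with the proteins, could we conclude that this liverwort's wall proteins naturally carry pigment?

**Best answer**

You would be inferring the living state from a homogenate. Grinding brings separated reactants together, and unless the inhibitor works under those conditions, it can create the very association you then observe.

Acid leaves little DTT in its active form, so phenolics might oxidize and attach to your proteins in the blender. This probably contributes to the severe browning of Marchantia preparations, whose color persists through gel filtration. Riccia may differ, but you could be reporting an artifact as a natural complex.

Prepare a matched batch with 10 mM TCEP as well as the 20 mM DTT and PVPP. TCEP functions in acid and markedly lightens Marchantia extracts. Add it before grinding and reset the pH to 4.6. A much paler protein fraction would point to oxidation during preparation, in which case keep TCEP in every batch. Residual color wouldn't prove a native complex, because TCEP only limits oxidation.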